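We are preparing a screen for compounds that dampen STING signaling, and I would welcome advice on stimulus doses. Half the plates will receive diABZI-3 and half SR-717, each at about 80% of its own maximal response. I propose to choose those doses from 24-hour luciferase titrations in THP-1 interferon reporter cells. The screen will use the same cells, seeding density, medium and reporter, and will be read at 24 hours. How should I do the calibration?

Your proposed titrations will give you what you need. These two agonists cause trouble when someone takes their potency ratio at one hour as a general property, because the gap between them is about 70 times wider at 24 hours than at 8. You are choosing doses for an assay with the very conditions and endpoint of your calibration. The 24-hour values are therefore the relevant ones, and an earlier curve would not alter your choice.

Titrate each agonist across both plateaus on three separate days, including the amount of solvent that the library compounds will bring. Fit the EC50 and Hill slope h, then calculate EC80 = EC50 × 4^(1/h). On a pilot plate, confirm that each calculated dose gives roughly 80% of that agonist's maximum after background subtraction and separates cleanly from the unstimulated wells.

Write the doses into the protocol as 24-hour EC80s, so that anyone changing the incubation knows to recalibrate. Then run the screen at those doses, with no extra time point.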